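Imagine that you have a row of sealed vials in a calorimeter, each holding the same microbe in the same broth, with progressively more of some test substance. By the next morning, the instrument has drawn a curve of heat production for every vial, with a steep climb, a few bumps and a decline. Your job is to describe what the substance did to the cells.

You could measure just the climb, but you would overlook harm to later metabolic phases, along with changes in top speed and nutrient affinity that mask each other. So change the horizontal axis. Put heat flow, P, against total heat released so far, H, and fit the bumps one at a time:

P = r0·H·(H0 − H)/(H0 − H + Hf).

H0 marks where that phase's food runs out, r0 is its top speed, and a bigger Hf means poorer apparent affinity. Then ask two questions of every phase. Compared with untreated cells, has r0 moved, and has Hf?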